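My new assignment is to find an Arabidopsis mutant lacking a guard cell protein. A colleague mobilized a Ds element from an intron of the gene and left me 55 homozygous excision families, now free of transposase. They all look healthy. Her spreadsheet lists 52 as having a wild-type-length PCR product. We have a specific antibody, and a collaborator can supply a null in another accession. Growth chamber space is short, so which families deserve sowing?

Thinking it over, all 55 do. The spreadsheet describes one short stretch of DNA, while I care about protein. An element can leave completely, sparing the exons, and the line can still make nothing detectable. That warning rests on one Drosophila Minos allele, and I don't know whether Ds behaves similarly. Immunostaining will let me check.

Provided the collaborator's null stains blank, I'll label leaf epidermis from every family, with wild type and null in each batch. From unsaturated images I'll subtract local background from mean guard cell intensity, then compute (family − null)/(wild type − null). Anything consistently below the spread of wild-type plants stays, whatever its band.

I'll cross those to the null, compare staining and stomatal aperture with both corresponding heterozygotes, and try cDNA rescue where complementation fails. Sequencing comes afterward and covers every intron and exon. I need the parent for comparison, plus a revertant with demonstrably normal protein and stomata.

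If only a small intronic change appears, I'll keep the allele and examine conservation, which suggests function without proving causation.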